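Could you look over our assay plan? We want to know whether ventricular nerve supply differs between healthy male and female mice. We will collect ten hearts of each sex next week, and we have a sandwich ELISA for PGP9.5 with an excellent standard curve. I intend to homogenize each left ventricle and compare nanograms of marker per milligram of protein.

Keep tissue for microscopy before you homogenize. Cardiomyocytes also make PGP9.5 (UCHL1), and an ELISA pools their protein with that of nerves. Limited evidence puts their share near three quarters in healthy mouse myocardium, so a sex difference could be entirely muscular.

Stain matched sections for PGP9.5, cardiac troponin T and tyrosine hydroxylase. Measure only fiber-shaped profiles outside troponin-positive cells, divide their area by myocardial area, and compare one average per heart. Check that tyrosine hydroxylase supports the result, and label any ELISA values as total myocardial UCHL1.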